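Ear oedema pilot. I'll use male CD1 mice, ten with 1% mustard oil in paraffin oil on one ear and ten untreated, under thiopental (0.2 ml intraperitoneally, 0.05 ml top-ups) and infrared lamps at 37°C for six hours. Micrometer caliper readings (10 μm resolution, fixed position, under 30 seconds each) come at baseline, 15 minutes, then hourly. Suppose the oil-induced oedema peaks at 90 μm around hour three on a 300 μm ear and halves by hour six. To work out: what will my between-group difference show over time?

Both groups will go through the same six hours of thiopental, warming and caliper readings, which matters because each could shift ear thickness. Warming dilates vessels, anaesthesia alters perfusion, and repeated pinching can compress or irritate tissue. Any shared drift subtracts out, though. To change the shape of your curve, it would have to differ between inflamed and normal ears by tens of micrometres. Brief readings, mostly an hour apart, leave time for displaced fluid to return, so that seems unlikely.

The untreated group also lacks paraffin oil, so strictly you are measuring mustard oil plus vehicle. Paraffin is bland, and a thin film should contribute very little against 90 μm of swelling.

Your between-group difference should therefore track the oedema itself. It will start near zero, rise through the early readings to about 90 μm at hour three (30% of baseline), and fall to about 45 μm (15%) at hour six. Those values are nine and four to five caliper divisions, so both should be resolved, although hourly sampling will locate the peak only approximately. Plot each mouse's change from baseline, and subtract the untreated group's mean change at each time.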